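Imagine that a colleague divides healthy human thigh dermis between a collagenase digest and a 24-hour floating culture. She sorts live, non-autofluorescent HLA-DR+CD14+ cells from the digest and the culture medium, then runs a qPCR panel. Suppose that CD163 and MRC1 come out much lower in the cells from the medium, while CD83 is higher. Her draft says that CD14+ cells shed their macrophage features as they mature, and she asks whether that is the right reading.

Her measurements cannot yet support that sentence. Her digest gate holds CD1c− macrophage-like cells together with CD1c+ dendritic-like cells. In cultures like hers, the former can remain in the dermis while the latter crawl out. Macrophage transcripts would then drop in the sorted sample even if no cell had switched them off.

Whether that happened here needs checking, as the direct evidence is slight and not all labs find the same thing. She should add CD1c to the stain and, with two or three donors, tally both subsets in fresh dermis, cultured dermis and emigrants, recovering the adherent ones too.

The sensible first repeat is qPCR on CD14+CD1c+ cells from each preparation, gated against separate fluorescence-minus-one controls, with the CD1c− cells set aside. If plenty of those emigrate, they need their own comparison.

Differences that disappear after matching point to cell composition. Those that persist could reflect maturation or other effects of handling and culture. She should withdraw the claim for now and report only what changes within a subset.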